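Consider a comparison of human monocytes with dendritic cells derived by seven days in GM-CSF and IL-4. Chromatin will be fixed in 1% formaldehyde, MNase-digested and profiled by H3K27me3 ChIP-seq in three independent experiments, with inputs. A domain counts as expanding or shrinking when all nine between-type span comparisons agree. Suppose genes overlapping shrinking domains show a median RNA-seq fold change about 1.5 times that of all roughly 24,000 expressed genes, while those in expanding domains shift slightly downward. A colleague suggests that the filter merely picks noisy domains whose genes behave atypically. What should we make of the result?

I first want to know how easily noise passes this filter. All nine comparisons agree only when all three spans from one cell type exceed all three from the other. With no real difference, that happens one time in twenty for each direction, so up to about 10% of unchanged domains could pass. My colleague is right that the lists may contain false calls.

But would those calls produce this expression pattern? Genes under H3K27me3 tend to be weakly expressed, with more room to rise than the 24,000 genes used for comparison, so that baseline difference need not cancel. However, noise would send such domains into the shrinking and expanding lists alike, and both gene sets should then drift the same way. Instead, one rises and the other falls slightly, in a separate measurement that played no part in selection. Random false calls would mostly dilute that contrast.

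I also wonder whether monocytes and week-old cultured cells differ in MNase digestion or ChIP efficiency. A consistent difference would survive replication, and inputs would reveal digestion bias without correcting antibody recovery. Yet a global difference would mainly push spans in one direction. To explain the result, it would have to shorten domains preferentially at induced genes while lengthening them at declining ones. Local nucleosome loss at induced genes could contribute, but the inputs help account for that, and nothing given suggests an effect large enough to move broad domains in both directions.

I would accept the result as a real, modest association: H3K27me3 domain shrinkage accompanies increased expression during differentiation, while expansion accompanies a weak decrease. Noisy selection does not explain the opposing shifts. Individual domain calls remain less certain than the group trend, and the comparison does not establish whether loss of the mark causes activation or follows it.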